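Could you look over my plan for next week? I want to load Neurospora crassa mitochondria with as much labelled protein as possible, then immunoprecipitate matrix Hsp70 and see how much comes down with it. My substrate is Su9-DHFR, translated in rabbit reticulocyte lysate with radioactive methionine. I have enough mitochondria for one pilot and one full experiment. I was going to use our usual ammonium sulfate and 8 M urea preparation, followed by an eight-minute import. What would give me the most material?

I would pipette the untreated translation straight into the mitochondria. Urea relieves the need to unfold DHFR, but with a presequence as strong as Su9, precipitating and denaturing can cost more import than it gains. The probable cause is loss of targeting factors supplied by the lysate.

This guidance comes from yeast mitochondria, so spend your pilot checking it in Neurospora. Halve one translation, leave one half undiluted, and process the other as you planned. Prewarm about 50 µg of mitochondria per tube with 2 mM ATP and 2 mM NADH at your normal import temperature. Add equivalent shares of precursor last, mixing immediately. After eight minutes, dilute tenfold into ice-cold isotonic buffer and treat with proteinase K at 100 µg/ml for 30 minutes on ice. Give each preparation a depolarised control, because folded DHFR can resist protease without entering.

Judge by the absolute amount of protected mature protein, which also counts precipitation losses against the urea route. Unless urea wins, scale up with untreated lysate, titrating until the signal plateaus.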